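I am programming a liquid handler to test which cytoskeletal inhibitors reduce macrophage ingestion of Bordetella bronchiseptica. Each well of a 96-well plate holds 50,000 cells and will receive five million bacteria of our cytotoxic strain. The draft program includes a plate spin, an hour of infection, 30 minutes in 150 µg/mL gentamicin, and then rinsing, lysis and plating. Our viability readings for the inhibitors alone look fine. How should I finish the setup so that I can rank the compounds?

Most people would begin by adding rinse cycles and replicate wells. Neither removes firmly attached bacteria that survive the antibiotic. An untreated well might contain only 500 recoverable internal bacteria, one ten-thousandth of what you dispense. A few thousand live ones outside would make even a perfect inhibitor look weak.

Devote your first run to finding the dose. Dispense five million bacteria into medium without macrophages, and give them 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash the drug out while retaining the bacteria, then spread the whole sample, since a small robotic spot can miss rare survivors. Program the lowest concentration that gives blank plates on repeated runs. Budget for about 1 mg/mL, ten times the familiar enteric dose, although support for that number is limited and your strain may differ.

Next, delete the plate spin. Driving cytotoxic bacteria onto cells makes membranes leak sooner, and incoming genticamin erases real uptake. Sample the medium for lactate dehydrogenase before lysis, and reduce the bacterial load if release exceeds that of uninfected wells.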